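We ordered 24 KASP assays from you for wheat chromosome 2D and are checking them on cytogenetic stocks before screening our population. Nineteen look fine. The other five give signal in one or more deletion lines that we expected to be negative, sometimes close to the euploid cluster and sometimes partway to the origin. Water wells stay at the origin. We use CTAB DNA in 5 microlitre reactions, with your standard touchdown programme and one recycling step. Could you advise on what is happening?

The likeliest cause is that those five assays also amplify the related sequences on 2A or 2B. When the 2D target is missing, even inefficient priming on these copies can give a substantial endpoint signal, particularly after recycling.

The quickest check is to run the five on euploid Chinese Spring, a line nullisomic for 2D, the unexpected positives and water, in duplicate, with one good assay alongside. Dilute all the DNA to a similar concentration, aiming for about 25 to 50 ng per reaction, and read the plate both before and after recycling. There are three likely outcomes.

If the nullisomic gives signal with the five but not the good assay, they are not fully specific to 2D. Where that signal appears only after recycling, omit the step or stop as soon as the true positives separate. Where it is strong from the first read, the assay needs redesigning, usually by placing the 3' end of the common primer on a base unique to 2D.

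If the nullisomic stays at the origin but a deletion line clusters with the euploid, the target is probably present in that line. The marker may lie proximal to the breakpoint, since cytological fraction lengths translate only roughly into sequence positions. Order all 24 markers by reference position and check whether each line shows one consistent breakpoint. Occasionally a line retains a distal fragment too small to see by banding, so if less deleted lines lack the marker, place it using those lines.

If one DNA sample gives unexpected signal across several assays, including previously good ones, suspect contamination or a mixed seed stock and extract again from a single plant. This is less likely given your nineteen successes.

Before discarding an assay, try it on your population's parents and a 1:1 mix of their DNA. If you get three well-separated clusters, it may be perfectly usable despite the background. For any that still fail, please send us the assay IDs, both plate reads and the line names so that we can review the designs.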